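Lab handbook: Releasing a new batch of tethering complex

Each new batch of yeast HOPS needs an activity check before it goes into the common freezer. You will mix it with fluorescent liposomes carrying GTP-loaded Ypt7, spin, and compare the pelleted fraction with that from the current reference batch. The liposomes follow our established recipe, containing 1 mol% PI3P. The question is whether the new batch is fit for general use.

1. Confirm the complex and its Rab. Low-PI3P liposomes can hide the activity of CORVET with Vps21, which calls for 10 mol% PI3P in a full dilinoleoyl background. This batch is HOPS with Ypt7, which is much less selective.

2. Make the established liposomes unchanged, since they already support HOPS and keep batches comparable.

3. Run new and reference protein together, with buffer-only and Ypt7-free controls to reveal background pelleting.

4. Release the batch if it clearly exceeds both controls and performs comparably to the reference.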